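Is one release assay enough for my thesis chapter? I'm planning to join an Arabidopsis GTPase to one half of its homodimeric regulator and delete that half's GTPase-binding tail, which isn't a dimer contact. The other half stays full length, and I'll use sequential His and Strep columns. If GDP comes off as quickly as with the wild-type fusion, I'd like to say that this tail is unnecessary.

First show that your complex survives. That same design in MglA–MglB partly falls apart after purification, producing full-length homodimers. GDP release looks about right anyway, while hydrolysis is clearly defective. Your plant proteins could be vulnerable too.

Leave each construct in assay buffer, at working concentration and temperature, for the whole assay time. Then gel-filter and check the peaks by light scattering or subunit ratio, since different species can elute together. Compare hydrolysis with the wild-type fusion as well. Write "unnecessary" only if the mutant holds together and performs normally. If it splits, report a mixture.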